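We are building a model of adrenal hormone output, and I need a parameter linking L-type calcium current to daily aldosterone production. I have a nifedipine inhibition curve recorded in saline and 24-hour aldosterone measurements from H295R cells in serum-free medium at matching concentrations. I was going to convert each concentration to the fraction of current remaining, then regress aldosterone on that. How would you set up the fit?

Measure the horizontal axis in your medium before fitting. Blockers can lose considerable activity there within minutes, serum or no serum. If yours does, the saline curve overstates block, and your model will understate how much aldosterone depends on the current.

Voltage-clamp channel-expressing cells and apply each concentration after 15 minutes in medium and after 24 hours with H295R cells. The fraction remaining is current with drug divided by current in matching drug-free medium. Fit against those fractions, using both times as bounds, and extend the doses if block is weak. No established conversion factor can replace these recordings.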